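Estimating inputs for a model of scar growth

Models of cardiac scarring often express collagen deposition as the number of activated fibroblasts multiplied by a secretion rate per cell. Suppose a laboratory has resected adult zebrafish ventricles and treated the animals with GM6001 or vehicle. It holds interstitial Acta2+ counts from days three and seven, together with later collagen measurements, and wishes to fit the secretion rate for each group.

The cell counts come from resected zebrafish hearts, where Acta2 does not track activated fibroblasts. During regeneration, fibroblasts become more numerous and induce postnb and fn1a/b, yet show no detectable gain in acta2. The vehicle count therefore omits the relevant cells. Under GM6001, the count rises through cells that lack a col1a2 fibroblast reporter. The model might fit well while crediting collagen to the wrong population, and renaming the variable "myofibroblast-like cells" would repair nothing.

The input must be measured again. Use col1a2 or tcf21 reporter fish, remembering that tcf21 also labels epicardium, and exclude endocardium with fli1a. In uninjured hearts and both resected groups, count fibroblasts and measure their postnb and fn1a/b expression. Fit the rate using the fibroblasts that have induced these genes.

To audit the old input, score roughly 650 cells per heart, away from vessels, and find the proportion of Acta2+ cells bearing the reporter. Expect almost none, but verify this with another marker, as the evidence is limited to one reporter, one inhibitor and the first week.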